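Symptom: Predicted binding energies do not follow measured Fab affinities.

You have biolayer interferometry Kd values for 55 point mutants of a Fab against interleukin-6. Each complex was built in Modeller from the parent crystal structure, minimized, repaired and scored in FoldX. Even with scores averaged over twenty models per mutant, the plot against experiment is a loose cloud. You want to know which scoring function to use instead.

Remedy: Rebuild before replacing FoldX. Your plot tests Modeller and FoldX together. A close template and minimization do not ensure suitable models, repair leaves the backbone untouched, and averaging preserves errors that all models share.

Make about 20 Rosetta models of every mutant and the parent, keeping the template and minimization identical. Repair, score and average as before, then correlate both sets with RT ln Kd. The correlation can as much as double, though the evidence is narrow. Select builder and score as a pair, and confirm your choice on held-out mutants.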